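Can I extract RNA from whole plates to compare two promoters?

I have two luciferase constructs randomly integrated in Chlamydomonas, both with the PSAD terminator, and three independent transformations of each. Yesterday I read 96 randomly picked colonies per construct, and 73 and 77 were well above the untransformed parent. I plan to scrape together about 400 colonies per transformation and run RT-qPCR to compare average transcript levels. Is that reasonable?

Pooling resistant colonies is the standard way to average out position effects, and its weakness is that non-expressers can dilute the transcript until background hides real differences. That is a concern when roughly a third or fewer express. In that case, you would screen equal numbers and take RNA from the top few clones per construct.

Your counts show that over three quarters express with both constructs, so go ahead and pool. Choosing only the brightest would lose the population average you want.

Keep each transformation as its own pool, giving three biological replicates per promoter, and prepare DNase-treated RNA. For each, calculate ΔCq as transgene Cq minus reference Cq. Subtract the control promoter's mean ΔCq to get ΔΔCq, and report 2^(−ΔΔCq) together with your two expressing fractions.

How well pools perform has not been widely tested, and reports are mixed, so keep the ordinary checks. The transgene should amplify well ahead of the parental and no-reverse-transcriptase controls, and its level should agree with luciferase measured in the harvested cultures.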